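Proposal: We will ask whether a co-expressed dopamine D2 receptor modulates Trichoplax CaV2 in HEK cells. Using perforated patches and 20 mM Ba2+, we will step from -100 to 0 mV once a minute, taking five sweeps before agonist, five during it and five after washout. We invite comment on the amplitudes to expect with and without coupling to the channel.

Review: Most readers will fear dialysis of signalling proteins, but the perforated patch retains them.

I am more concerned that the control always precedes the treatment in a repeatedly tested preparation. Any loss caused by testing then lands in the treatment column, and deepens during the supposed recovery.

As written, expect smaller currents in agonist and no recovery on washout, even without coupling. You could mistake that for long-lasting inhibition. True inhibition would look stronger and less reversible than it is.

The reason is an unexplained property of Trichoplax CaV2: its Ba2+ current decreases over successive pulses, even with your full minute at -100 mV. Please insert a 50 ms step to -200 mV immediately before every test pulse, which halts this decrease. Use it in all three periods, and monitor leak, as that voltage can strain seals. Include a fifteen-sweep vehicle run with the same prepulse, which should stay flat under your recording conditions before you attribute any fall to the receptor.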